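The zebrafish reporter fgf13a:EGFP is meant to show where the heart's pacemaker cells are. It also labels cells of the heart's outer covering, and in one double mutant these gather on and in the atrial wall. The pacemaker looks enlarged when it is actually missing.

Immunologists use fluorescent streptococcal capsule sugars to count the B cells that recognise them. Other B cells stain too, probably through receptors for sialic acid, and inflate the count. In both fields, the label takes in a second population, which gets recorded as the first.

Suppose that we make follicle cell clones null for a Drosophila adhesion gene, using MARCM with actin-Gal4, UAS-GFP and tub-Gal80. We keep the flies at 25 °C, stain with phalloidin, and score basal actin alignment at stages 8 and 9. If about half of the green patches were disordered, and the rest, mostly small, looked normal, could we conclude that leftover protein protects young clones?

Notice that colour alone admits a cell to our mutant class. When a label admits outsiders, their properties get credited to the intended group. Any green cell with a working gene would be our equivalent of the heart's covering or the bystander B cell. Its orderly actin would make a complete requirement look partial. Size can't rescue the argument, since a small patch could be either a young clone or mislabelled cells.

So we could not conclude that yet. In this system GFP can appear in non-mutant cells from stage 6, probably because Gal80 no longer restrains all the Gal4. How often is unmeasured, so count green cells, stage by stage, in matched flies lacking FLP. Then score stages 8 and 9 in clones marked by loss of ubiquitin-driven nuclear GFP. Damage can erase that marker too, so dissect with needles, fix before pipetting, and look for twin spots. If the normal-looking mutants vanish, mislabelling is the likely explanation. Consider leftover protein only if they persist.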